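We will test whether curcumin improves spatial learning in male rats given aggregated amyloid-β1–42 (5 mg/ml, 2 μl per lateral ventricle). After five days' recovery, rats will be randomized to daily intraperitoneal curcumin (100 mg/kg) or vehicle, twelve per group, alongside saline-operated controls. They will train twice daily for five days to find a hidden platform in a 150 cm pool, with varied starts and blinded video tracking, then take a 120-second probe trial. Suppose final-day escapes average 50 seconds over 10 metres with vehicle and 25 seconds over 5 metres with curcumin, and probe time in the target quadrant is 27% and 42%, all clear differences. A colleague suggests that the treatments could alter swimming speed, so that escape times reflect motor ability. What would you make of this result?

The result supports better spatial learning and memory in the amyloid-injected rats given curcumin, and swimming speed does not explain it.

The colleague's suggestion is reasonable in principle, because escape time depends on both how far a rat swims and how fast. For it to account for this result, the curcumin rats would have to cover about the same distance as the vehicle rats at about twice the speed. The tracking data show otherwise. Vehicle rats swam 10 metres in 50 seconds and curcumin rats swam 5 metres in 25 seconds, so both groups moved at about 0.2 metres per second. The treated rats arrived in half the time because their route was half as long.

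The probe trial points the same way. A rat searching without regard to location would spend about 25% of its time in each quadrant. The vehicle group's 27% is close to that, whereas the curcumin group's 42% shows a preference for the place where the platform had been. That is about 50 of the 120 seconds, compared with about 32. Swimming faster would not in itself concentrate a rat's search in one quadrant.

The design supports this reading. Varied starts prevent the rats from succeeding with one fixed sequence of turns, randomization after surgery guards against assigning the less affected animals to curcumin, and blinded tracking limits scoring bias.

The report should present path length and speed alongside escape time, with the probe results and the saline-operated group, which will show how large the amyloid deficit was and how much of it was recovered. No additional motor experiment is needed to conclude that curcumin at 100 mg/kg daily improved spatial performance in this model.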